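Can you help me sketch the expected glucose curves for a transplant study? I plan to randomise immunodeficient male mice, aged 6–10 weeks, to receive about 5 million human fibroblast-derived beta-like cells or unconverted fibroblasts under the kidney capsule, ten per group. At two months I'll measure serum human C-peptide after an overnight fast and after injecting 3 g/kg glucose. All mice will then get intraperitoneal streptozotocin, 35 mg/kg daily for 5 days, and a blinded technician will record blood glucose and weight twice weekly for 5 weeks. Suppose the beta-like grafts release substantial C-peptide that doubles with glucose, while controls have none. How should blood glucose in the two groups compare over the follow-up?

Streptozotocin enters mouse beta cells through GLUT2 and damages their DNA. Human beta cells express much less GLUT2 and are considerably more resistant, so this regimen should deplete the mouse's insulin supply while largely sparing the graft. Substantial C-peptide that doubles with glucose indicates that your grafts can provide regulated replacement insulin.

Five low doses will leave some mouse beta cells, especially without a normal immune response to add to the injury. Could those survivors explain apparent protection? They would have to be better preserved in the beta-like group independently of graft function, yet the mice are randomised and receive the same surgery and dosing. Incomplete ablation would lower glucose in the controls too, narrowing the gap between groups.

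Sketch both curves starting at roughly 100–150 mg/dl, with the beta-like group perhaps slightly lower. The fibroblast controls should climb over one to three weeks, reaching roughly 250–450 mg/dl by weeks three to five, with the pace and severity depending on strain. Their weight will probably plateau or fall.

The beta-like group should stay near baseline or rise modestly, mostly remaining below roughly 200 mg/dl, and maintain weight better. Expect the curves to separate at around the second week and stay apart through week five, with the best control generally in mice that had the highest human C-peptide.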